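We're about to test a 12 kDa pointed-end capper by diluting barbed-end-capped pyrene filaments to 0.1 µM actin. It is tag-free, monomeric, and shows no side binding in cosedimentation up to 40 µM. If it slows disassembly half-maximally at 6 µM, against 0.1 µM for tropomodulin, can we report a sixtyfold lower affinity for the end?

The usual objection, that the protein might stabilize filaments along their sides, is answered by your cosedimentation.

What remains is that you're turning the dose for one effect into a binding constant. A molecule with two effects may produce them at very different concentrations, and either number alone can misrepresent it. You will see only how well yours retains subunits, so "sixtyfold weaker" could badly undersell its ability to exclude new ones.

Some cappers block addition at a hundredth or less of the concentration that slows loss. The reason is unknown, and yours may be weak at both, but it could equal or beat tropomodulin against growth. Titrate both proteins from low nanomolar upward on capped seeds, add 2 µM actin (8% pyrene-labeled), and fit the normalized initial slopes. Report that midpoint as an apparent dissociation constant, pending direct binding measurements, and call the 6 µM a half-maximal inhibitory concentration for depolymerization.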